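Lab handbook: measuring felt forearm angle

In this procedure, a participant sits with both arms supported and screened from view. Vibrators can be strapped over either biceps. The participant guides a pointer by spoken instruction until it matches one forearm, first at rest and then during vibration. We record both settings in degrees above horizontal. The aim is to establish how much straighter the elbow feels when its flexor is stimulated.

1. **Specify what both arms are doing.** A pointer does not isolate the judged arm. When the forearms are parallel in front, vibrating the other biceps too shrinks the illusion by about a fifth, or 2–3°. The likely reason is a comparison of their spindle signals.

2. **Choose the posture to suit the question.** To minimise this influence, turn the other forearm outward about 90° without changing its elevation. To study it, keep them parallel.

3. **Measure the influence.** Run both postures with the other vibrator on and off, always stimulating the judged arm. Randomise at least three repeats per combination to spread order effects.

4. **Condition both arms.** Ask for a three-second flexor contraction at 30–50% effort at the test angle, because spindle responses depend on recent muscle history.

5. **Collect paired readings.** Record a baseline, vibrate for 30 seconds at 70–80 Hz and about 1 mm, and record again before switching off. Each trial then has its own reference.

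6. **Wait for baseline recovery.** Most of the illusion may survive 30 seconds after switch-off and contaminate the next trial.

7. **Compare within people.** Illusion equals baseline minus vibrated angle, and reduction equals one-arm minus two-arm illusion. The repeated-measures posture-by-vibration interaction tests whether parallel arms give the greater reduction. Power it for 2° using pilot paired differences.

8. **Verify the other arm's stimulus.** Obtain judgements of that arm during its vibration in each posture. Comparable illusions argue against rotation having simply made the vibrator less effective.

9. **Confirm by withdrawal.** After a judgement with both parallel arms vibrating, stop or continue the other vibrator for 30 seconds and repeat the judgement. Expect about 3° more extension after stopping. The continuing trials account for drift.

Treat these sizes as provisional and check them in your pilot. The evidence covers few people, all young men judging the right arm, and does not establish how exact alignment must be. Other muscles, short bursts, and visible or moving arms need separate validation.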